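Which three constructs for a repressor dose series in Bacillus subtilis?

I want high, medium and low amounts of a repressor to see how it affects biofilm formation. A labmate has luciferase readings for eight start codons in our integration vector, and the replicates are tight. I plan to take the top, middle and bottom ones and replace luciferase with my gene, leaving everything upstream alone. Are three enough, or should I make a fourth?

Your medium could turn out to be your high. Replacing the coding region can change a codon's output severalfold, probably through mRNA folding or nearby alternative starts, and even the familiar starts can trade places.

Make the repressor's first codon fully degenerate instead. Score about a hundred transformants for biofilm alongside the original, and keep clones spanning the range. Sequence and remake those, then assign doses by measuring repressor protein. The evidence for this is limited and comes from E. coli, so compare your blot with the luciferase ranking to check it in Bacillus.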